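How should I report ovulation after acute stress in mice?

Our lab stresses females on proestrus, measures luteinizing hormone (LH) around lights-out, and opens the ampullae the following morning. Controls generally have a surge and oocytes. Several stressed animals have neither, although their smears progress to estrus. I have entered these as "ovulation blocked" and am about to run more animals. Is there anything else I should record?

Record what is in the rest of the oviduct. Oocytes only pass through the ampulla, so a female that ovulated early can have both flat evening LH and an empty ampulla. Her smear cannot help, because it reflects estradiol exposure even without ovulation.

Collect both oviducts intact 16 to 17 hours after the expected LH peak, checking that controls have swollen ampullae with cumulus-enclosed oocytes. Whenever an ampulla is unswollen or empty, tease the whole tube open in buffered saline under a dissecting microscope. Write down how many oocytes you find and where, and flag damage.

Ampullary oocytes indicate roughly normal timing, while oocytes further down suggest early release. Score "no ovulation detected by collection" only after completely searching both sides. Evidence on how often early release happens is thin, and cohorts vary, so measure it in yours and confirm the timing with an earlier collection.

Change your existing entries to "no surge detected in the sampling window and no ampullary oocytes." Those animals could have had early, delayed or blocked ovulation.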